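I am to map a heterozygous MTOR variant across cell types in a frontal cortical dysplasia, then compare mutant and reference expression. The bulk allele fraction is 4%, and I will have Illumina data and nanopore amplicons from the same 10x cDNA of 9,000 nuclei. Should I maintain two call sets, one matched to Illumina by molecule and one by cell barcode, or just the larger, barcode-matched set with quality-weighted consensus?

What bothers me is how heavily the ordinary cases outnumber the interesting ones. When any departure counts as a discovery, a low error rate across that majority can supply most of the discoveries. Plant genotyping software can do this, inventing variants at invariant sites despite a stringent confidence cutoff, probably because it ignores the quality of individual bases.

About 92% of my nuclei should be noncarriers. Valid barcodes and good consensuses can still leave far too many called mutant, possibly through PCR chimeras or errors in barcodes and unique molecular identifiers (UMIs). I could end up placing the mutation in lineages that never had it.

I will therefore keep both sets. For the strict one, each barcode and UMI pair must appear among the Illumina reads assigned to MTOR. I will genotype the sets separately and compare each with the expected 4–8% mutant. Only strict calls will decide which types carry the variant, with thinly covered types left unresolved. Within carrier types, permissive calls can add power to expression comparisons, provided the effect directions agree. If mutant microglia remain in the strict set, I will check single-nucleus DNA before removing them, since labs disagree about that lineage.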